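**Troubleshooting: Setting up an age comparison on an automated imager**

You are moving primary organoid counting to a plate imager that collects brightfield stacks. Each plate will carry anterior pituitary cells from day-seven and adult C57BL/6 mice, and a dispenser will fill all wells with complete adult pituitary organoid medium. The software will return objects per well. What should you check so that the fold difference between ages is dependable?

**Usual approach:** Most users validate focus and segmentation, then trust the ratio. However, accurate imaging cannot recover organoids that never formed. Complete medium reduces day-seven yield with no detectable effect on adults, so the age gap shrinks however you count. Agreement with manual counts will not expose this.

**Fix:** Load a second reservoir with reduced medium, consisting of supplemented serum-free base with RSPO1 at 200 ng/ml, EGF at 50 ng/ml, SB202190 at 10 µM and cholera toxin at 100 ng/ml. Map both ages in both media onto each plate, splitting a minimum of three independent preparations per age. Match the seeding, and image on the same day before passage with one size threshold.

Measure the SOX2-positive fraction of each input suspension. Divide counts by cells seeded, then divide again by that fraction to obtain yield per stem cell.

**What to expect:** In reduced medium, the neonatal lead can reach around fortyfold per cell and tenfold per stem cell. Export both measures for both media, and take the headline ratio from the reduced-medium wells.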